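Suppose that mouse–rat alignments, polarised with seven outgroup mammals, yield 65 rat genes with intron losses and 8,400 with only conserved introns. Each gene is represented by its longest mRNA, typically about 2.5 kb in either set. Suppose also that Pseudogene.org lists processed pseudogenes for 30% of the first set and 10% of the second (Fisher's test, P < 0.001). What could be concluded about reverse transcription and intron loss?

I start with what the mechanism predicts. If introns disappear when a cDNA recombines with its parent gene, then genes whose transcripts are often reverse transcribed in the germline should lose introns more often. Processed pseudogenes are a separate record of that reverse transcription, so I would expect them to be enriched among the intron-loss genes. Here about 20 of 65 have them, against the six or seven expected from the comparison set. The seven outgroups also make me comfortable that these are losses in rat rather than gains in mouse.

I wonder whether transcript length could produce the enrichment, since short mRNAs more readily leave nearly complete, recognisable copies. To triple the detection rate, though, the intron-loss genes would have to be substantially shorter. Both sets are typically about 2.5 kb, so the difference that this bias needs is missing, and modest differences in the tails are unlikely to bridge 10% and 30%. Pseudogenes missed at similar rates in both sets would not create the association either.

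I also consider germline expression, which could well differ between the sets. Abundant germline transcripts give more opportunities for reverse transcription, so this is largely a step in the proposed mechanism. For it to mislead me, transcription would have to drive precise intron deletion by another route, such as break repair, strongly enough to explain the enrichment. I can't exclude that from a correlation, but cDNA explains both observations more directly.

I would conclude that rat genes with intron losses are about three times as likely to have processed pseudogenes, with an odds ratio of about 3.9, and that this supports reverse transcription as a contributor to intron loss. The support is correlational, so it does not establish that every loss arose this way, or that the pseudogenes themselves were the templates.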